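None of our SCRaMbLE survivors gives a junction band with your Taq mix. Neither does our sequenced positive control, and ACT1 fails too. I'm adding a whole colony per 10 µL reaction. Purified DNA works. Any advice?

You're most likely adding too many cells. A whole colony in 10 µL inhibits PCR, and with ACT1 failing, these results say nothing about your junctions yet.

1. Suspend a pinhead of fresh cells in 20 µL of 20 mM NaOH, heat at 95°C for 10 minutes, and spin down.
2. Use 1 µL of supernatant per 20 µL reaction for 35 cycles, ideally with amplicons under 1 kb.
3. Test ACT1 and the junction on your positive control first, using neat and 1:10 lysate alongside purified DNA.

If it still fails, spike purified DNA into a lysate reaction. No band means inhibition, so dilute further. A band means poor lysis, so switch to a lithium acetate and SDS extraction with ethanol precipitation, which also suits longer products.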